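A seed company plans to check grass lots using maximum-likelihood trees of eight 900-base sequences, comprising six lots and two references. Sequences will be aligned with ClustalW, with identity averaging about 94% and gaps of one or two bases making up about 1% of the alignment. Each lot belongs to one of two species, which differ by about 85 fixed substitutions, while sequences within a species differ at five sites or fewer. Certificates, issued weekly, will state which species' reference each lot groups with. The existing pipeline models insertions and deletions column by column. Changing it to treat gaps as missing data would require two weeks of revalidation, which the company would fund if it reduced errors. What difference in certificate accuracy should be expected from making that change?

What does a certificate actually depend on? It depends only on which reference a lot groups with, so I need to ask whether gap handling could move a lot across the species boundary.

How do the signals compare? The species differ by about 85 fixed substitutions, against at most five differences within a species, a ratio of about 85/5 = 17 or better. Gaps occupy roughly 0.01 × 900 = 9 columns, and both methods use the substitutions.

Could the existing model overweight those gaps? It could, because it counts a two-base indel as two events. But even if all nine columns favored the wrong reference, I cannot see them overcoming 85 substitutions. They might alter branch lengths or the order of lots within a species, neither of which appears on a certificate.

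Could ClustalW introduce enough error to matter? That would concern me with divergent sequences or long, ambiguous gaps. At 94% identity, with gaps of one or two bases, a misplaced gap should disturb only a few neighboring positions. Both methods would also inherit the same alignment.

Might long-branch attraction mislead the tree, or a lot fall between the references? Each lot belongs to one of the two species and lies within five sites of its own reference. That gives me two tight clusters separated by one long internal branch, with no intermediate or highly divergent lot to misplace.

Would a small advantage accumulate over weekly certificates? It would only if some calls were close enough to flip, and these distances leave none close. Errors from a swapped or contaminated sample would pass through either pipeline equally.

So what would the two weeks buy? I expect no measurable difference in certificate accuracy, and I am very confident that both methods would give the same species assignments for lots like these. I would keep the existing pipeline.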